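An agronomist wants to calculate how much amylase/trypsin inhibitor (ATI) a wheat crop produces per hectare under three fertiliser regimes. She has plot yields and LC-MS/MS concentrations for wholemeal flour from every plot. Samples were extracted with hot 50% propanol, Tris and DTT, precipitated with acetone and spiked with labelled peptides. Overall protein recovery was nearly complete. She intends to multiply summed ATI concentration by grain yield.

Recovery was verified only for bulk protein. Each ATI reading equals true content times its own recovery, which peptide spikes cannot correct. If ATIs constitute 3% of protein, losing half lowers bulk yield by just 1.5%. This workflow tends to lose 0.19, 0.53 and the inhibitor WASI without gaining CM types, so per-hectare totals inherit the deficit.

Because ATIs are salt-soluble, extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, room temperature, 30 minutes). Pool, dry, digest and remeasure before multiplying. Evidence across laboratories is mixed, so confirm with replicates prepared both ways.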